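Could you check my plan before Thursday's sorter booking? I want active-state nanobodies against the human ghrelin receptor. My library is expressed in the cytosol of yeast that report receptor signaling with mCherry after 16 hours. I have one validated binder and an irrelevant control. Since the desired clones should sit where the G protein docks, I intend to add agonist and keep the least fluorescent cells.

Keeping only dim cells may discard the clones you want. Coexpressed stabilizers can raise agonist output twofold to more than tenfold without raising baseline, apparently because delivering more receptor to the surface outweighs G protein competition. That evidence is limited, and other pairs inhibit. Before Thursday, titrate agonist with your binder and control in library format, and compare background-subtracted outputs at zero and maximal agonist. If the binder inhibits, sort dim. If it enhances, sort bright with agonist, then keep cells that sit at control baseline without agonist.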